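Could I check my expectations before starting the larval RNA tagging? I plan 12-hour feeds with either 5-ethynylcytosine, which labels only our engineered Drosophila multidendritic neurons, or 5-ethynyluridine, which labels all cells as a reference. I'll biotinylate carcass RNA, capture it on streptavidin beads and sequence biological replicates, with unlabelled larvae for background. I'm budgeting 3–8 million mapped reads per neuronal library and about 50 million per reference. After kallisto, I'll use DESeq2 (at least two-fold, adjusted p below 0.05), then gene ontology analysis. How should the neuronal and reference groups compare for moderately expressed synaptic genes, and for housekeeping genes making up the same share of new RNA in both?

I'd expect the synaptic genes to be enriched in the neuronal libraries, since muscle and epidermis dilute them in the reference, and the housekeeping genes to come out about level.

Could the roughly six- to seventeen-fold difference in depth distort that? DESeq2 estimates a size factor for each library and models counting noise, so extra reads mainly buy precision. A gene at 20 counts per million would still get about 60–160 reads in each neuronal library, giving roughly 10% sampling noise, which is small beside a two-fold change. Depth would matter for transcripts with only a handful of reads, but neither of your gene sets is in that range. Using the genes that pass expression filtering as your ontology background covers that low end.

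So your expectation holds. Moderately expressed, neuron-specific synaptic genes should clear your thresholds and bring up terms such as synaptic signalling, while housekeeping genes with equal shares should sit near a log2 fold change of zero. The read budget is fine for this comparison.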